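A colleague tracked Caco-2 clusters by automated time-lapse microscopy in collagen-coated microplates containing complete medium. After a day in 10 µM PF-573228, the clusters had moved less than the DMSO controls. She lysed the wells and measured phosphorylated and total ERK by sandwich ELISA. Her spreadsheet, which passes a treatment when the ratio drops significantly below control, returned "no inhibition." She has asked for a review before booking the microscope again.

Most people would first make fresh drug and repeat the plate. That could earn the same verdict, because the spreadsheet treats an increase as a failure. Caco-2 cells given this inhibitor can gain substantial phospho-ERK in an hour and still show it after 24, alongside reduced FAK phosphorylation and motility. An ELISA will register that just as a blot would.

She should reopen the raw values, express treated phospho/total ERK as a multiple of the DMSO ratio, and test for change in either direction. Her next plate needs FAK-pY397 and total FAK assays, which should decide whether inhibition passes. Both kinases should be read in wells lysed at one hour and at the end of tracking, each against simultaneous controls. The existing scatter can guide replication.

She cannot assume an increase either, since other cell types give lower or unaltered ERK signals. If her own measurements confirm one, a titration plus FAK siRNA will help separate on-target from off-target action. Opposite early and late responses would call for intermediate sampling, matched to the tracks.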